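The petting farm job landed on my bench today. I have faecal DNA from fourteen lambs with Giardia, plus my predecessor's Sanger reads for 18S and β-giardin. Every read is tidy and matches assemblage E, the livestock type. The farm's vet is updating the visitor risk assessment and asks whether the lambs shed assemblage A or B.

I can trust that E is present. But would these PCRs have shown me anything else? They can amplify one assemblage preferentially, and in pets both often overlook B. Their agreement could just be a shared blind spot.

I don't know how closely that pattern holds in lambs, so I'll try our assays on E DNA mixed with A or B. I'll add glutamate dehydrogenase for all fourteen, plus B-specific PCR if needed, and count reliable A or B from any locus. Until assays that expose both have worked on a lamb, my answer is "undetermined".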